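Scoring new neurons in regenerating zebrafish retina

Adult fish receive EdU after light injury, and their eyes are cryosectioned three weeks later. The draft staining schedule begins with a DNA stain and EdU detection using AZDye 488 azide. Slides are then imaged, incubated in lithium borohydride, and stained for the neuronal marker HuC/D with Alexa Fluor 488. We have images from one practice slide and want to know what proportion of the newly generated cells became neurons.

Each image in a staining series records the newest antibody plus whatever survived from earlier rounds. In mouse paraffin sections, clicked AZDye 488 withstands repeated borohydride, although similar antibody dyes fade. Here, that could make every EdU-labeled cell look like a neuron. The evidence is qualitative, and fish cryosections need their own check.

1. Move HuC/D to an unused, well-separated channel and leave green to EdU. This matters most, because it works whether or not EdU fades.
2. If HuC/D must stay green, photograph it first, bleach until it is gone, and click afterward. EdU remains detectable in borohydride-treated tissue.
3. Take an image between bleaching and restaining at the upcoming round's settings, to reveal what remains. Divide its background-subtracted nuclear intensity by the equivalent pre-bleach value, acquired identically, to get the surviving fraction.
4. Carry a neighboring section through without HuC/D antibody. The proportion of its EdU-labeled cells scored as neurons estimates your false-positive rate.
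5. Repeat the practice slide before reporting anything. Well-stained EdU-negative neurons show only that the antibody works.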